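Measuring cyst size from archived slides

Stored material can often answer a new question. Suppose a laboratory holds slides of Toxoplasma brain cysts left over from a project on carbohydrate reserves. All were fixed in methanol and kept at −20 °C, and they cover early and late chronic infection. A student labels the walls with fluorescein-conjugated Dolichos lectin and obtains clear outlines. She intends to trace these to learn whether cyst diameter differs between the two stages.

Whether an archive is suitable depends on the quantity to be read from it. Methanol fixation with freezer storage causes trouble when amylopectin is estimated from periodic acid–Schiff fluorescence. The signal is muted, and cysts seem to hold less than they do, though relative trends are retained. Slides intended for that purpose should receive 4% paraformaldehyde for half an hour and then wait in phosphate-buffered saline at 4 °C.

Here the student is reading the position of a lectin-labeled wall. Granule brightness never enters her calculation, and the boundaries are plainly visible. She can use the archive as it stands.

The standard procedure applies. Calibrate the image scale with a stage micrometer, code the slides to conceal their stage, and select intact cysts at random. Focus on the widest plane of each, trace the wall and record the enclosed area, A. The equivalent diameter is 2 × √(A/π). Summarize the diameters for each animal before comparing stages, and report them, as usual, as dimensions of fixed, mounted cysts.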